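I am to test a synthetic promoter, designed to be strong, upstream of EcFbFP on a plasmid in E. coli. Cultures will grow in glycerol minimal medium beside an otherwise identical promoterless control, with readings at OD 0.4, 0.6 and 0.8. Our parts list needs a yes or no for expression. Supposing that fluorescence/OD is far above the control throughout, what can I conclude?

I would be using a stock of protein as evidence of its production, and a stock understates production when something eats into it. That may well happen here. Strongly expressed EcFbFP can fade per unit biomass in this medium even though the promoter is steady, partly because it is degraded and perhaps because flavin runs short. If I needed the shape of the time course, I would use iLOV and benchmark it against YFP or GFP.

Could fading change my answer, though? It would have to hide expression, or else make a silent construct look bright. Nothing is hidden if the signal is well above the control, and destroying protein or leaving it dark cannot create fluorescence. I can keep EcFbFP, run the cultures as planned and, on that result, enter a yes.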